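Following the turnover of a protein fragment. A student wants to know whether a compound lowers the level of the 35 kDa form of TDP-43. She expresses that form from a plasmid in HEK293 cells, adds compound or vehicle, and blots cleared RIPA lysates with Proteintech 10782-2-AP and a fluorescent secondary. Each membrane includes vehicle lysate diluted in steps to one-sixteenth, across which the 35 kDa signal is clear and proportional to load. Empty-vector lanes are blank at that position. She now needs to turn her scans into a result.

An antibody limits such a measurement when the target lies near its detection threshold. This can happen with the endogenous 35 kDa fragment in resting cells. There, 10782-2-AP may reveal full-length protein alone despite its overlapping immunogen, concealing a decline of more than half, and Abcam ab57105 is the better starting point. Laboratories do not all agree on that ranking, so anyone measuring the native fragment should compare the two in their own lysate.

The student's fragment is overexpressed, and her dilution lanes show that it stays measurable far below the vehicle level. Sensitivity is therefore adequate, and she should analyse the scans she has without changing antibody.

She measures each band from unsaturated raw data, subtracts local background and divides by the loading control. She then divides each treated value by its matched vehicle value and summarises across biological replicates, checking that the signals lie within the dilution range. A ratio near one can be read in the ordinary way, as little change in soluble fragment, and a consistently lower ratio as a reduction.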